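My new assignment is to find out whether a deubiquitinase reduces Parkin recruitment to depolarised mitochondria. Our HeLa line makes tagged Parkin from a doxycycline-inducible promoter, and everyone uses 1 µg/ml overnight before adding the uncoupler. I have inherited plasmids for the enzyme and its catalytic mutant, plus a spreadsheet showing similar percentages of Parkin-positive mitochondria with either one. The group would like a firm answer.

Doxycycline determines how much Parkin the enzyme has to contend with. At full induction, a real but limited activity could be swamped. The spreadsheet has a second weakness, since a mitochondrion with a third of its usual Parkin may get the same tick as a fully coated one. More repeats would preserve both blind spots.

First, and most important, I'll find the bottom of the response. Control cells will get 0, 1, 3, 10, 30, 100 and 1,000 ng/ml doxycycline, with identical depolarisation, and I'll measure Parkin abundance and mitochondrial loading.

Second, I'll choose the lowest dose with trustworthy recruitment and one or two more below the plateau. The standard dose stays in for reference.

Third, each dose gets active enzyme, catalytic mutant and empty vector. I must verify similar Parkin expression among them, or reduced supply could pass for reduced recruitment.

Fourth, I'll draw masks from a mitochondrial matrix marker without viewing Parkin, so that faint objects are included. I'll start with 20–40 mitochondria per condition per experiment, spread over several cells, and record background-subtracted intensity at a constant exposure below saturation. The distributions go beside the percentages.

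Fifth, I'll compute 1 − (mean active intensity / mean control intensity) for every dose in every experiment, then take confidence intervals across experiments.

Sixth, I'll examine ubiquitination of the enzyme's proposed substrate directly, because modification can change while loading looks steady. If we have a known partial inhibitor of recruitment, it will show whether I can detect a modest loss.

A drop that needs catalysis and shrinks with increasing doxycycline would suggest that our routine hid it. Matching intensities over the whole responsive range would convince me of a negative. The evidence for this kind of masking is narrow and comes from a different system, so my own curve has to establish whether it happens here.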